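Does a preparation contain what you put into it? When versican, a large sugar-bearing protein, is enriched from diseased aorta by its charge, cleaved end pieces without sugar chains leave the column early. The fraction kept for analysis understates how much of that end the tissue held.

DNA cleanup beads are similarly choosy. In about 40% isopropanol they catch longer single strands and miss most below 40 nucleotides, so an even mixture emerges lopsided. In each case, collecting is also sorting.

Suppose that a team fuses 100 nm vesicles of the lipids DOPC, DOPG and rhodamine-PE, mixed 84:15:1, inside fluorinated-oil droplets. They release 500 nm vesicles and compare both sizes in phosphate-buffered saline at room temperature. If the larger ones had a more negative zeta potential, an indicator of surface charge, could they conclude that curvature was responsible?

Only one sample will have passed through an extra recovery step, which can alter any mixture whose ingredients survive it unequally. Negatively charged DOPG corresponds to the sugar-bearing proteins and longer strands. Neutral DOPC and the dye are retained only about a third as well, although here the explanation, escape into the oil, is merely suspected. Curvature would get the credit for a change in chemistry.

This route raises 15% DOPG to roughly 33–40%, and shifts zeta potential from about −18 to −30 mV. The team should measure each lipid's retention by mass spectrometry with internal standards and compensate in the recipe, probably starting near 5.5% DOPG. Since that adjustment is unproven, they should verify that the finished compositions match before comparing sizes.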